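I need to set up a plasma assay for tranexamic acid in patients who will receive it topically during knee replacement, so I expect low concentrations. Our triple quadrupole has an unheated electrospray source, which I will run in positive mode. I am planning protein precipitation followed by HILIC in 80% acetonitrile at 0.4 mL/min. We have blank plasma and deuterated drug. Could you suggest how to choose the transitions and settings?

Settle the precursor before anything else. Under your conditions, tranexamic acid appears mainly as its acetonitrile adduct, [M+ACN+H]⁺. Expect [M+H]⁺ to be under a hundredth of the adduct, so a method built on it would make the drug look poorly ionized.

1. Inject a standard through the column in full scan at your working settings. Look for [M+H]⁺ near m/z 158 and a co-eluting ion 41 units higher. Don't substitute flow injection, which overstates the ratio of [M+H]⁺ to adduct by up to twofold.

2. Record both ions' absolute intensities as you adjust flow and gas. Slower flow raises the share of [M+H]⁺. More drying gas and a hotter desolvation line recover some too, but the adduct still dominates.

3. For a working starting point, use 75% acetonitrile with 25% aqueous ammonium bicarbonate (10 mM, pH 7.4) at 0.1 mL/min. Set nebulizing gas to 1.5 L/min, drying gas to 18 L/min and the desolvation line to 280 °C.

4. Acquire the adduct with 199.3 → 95.1 for quantification and 199.3 → 123.2 for confirmation. Calibrate on area ratios to the deuterated standard's adduct. Include that standard in every sample, because you can't count on this approach without it.

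5. If the adduct is large, run low-level spiked plasma with both precursors in one batch. Compare signal-to-noise, accuracy and precision. High spikes won't help you choose, since both ions give the same concentrations well above the quantification limit.

6. Calibrate down to the lowest concentration you need after topical dosing, and verify accuracy there. The adduct's limit appears about sixfold lower, but that figure rests only on separately made signal-to-noise estimates.

If your scan shows little or no adduct, keep [M+H]⁺. Otherwise, validate the precursor that performs better in the low spikes.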